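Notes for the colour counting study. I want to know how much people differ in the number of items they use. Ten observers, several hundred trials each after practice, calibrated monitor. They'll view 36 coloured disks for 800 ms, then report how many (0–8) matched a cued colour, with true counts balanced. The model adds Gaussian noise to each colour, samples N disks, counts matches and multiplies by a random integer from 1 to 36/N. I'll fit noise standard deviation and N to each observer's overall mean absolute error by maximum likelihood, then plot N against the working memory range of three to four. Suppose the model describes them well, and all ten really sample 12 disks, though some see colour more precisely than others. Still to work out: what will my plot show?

Suppose I end up reporting large individual differences when everyone really samples 12 disks. The monitor was calibrated, the counts were balanced, and the model matched each observer's error almost perfectly. Where could I have gone wrong?

The step those checks cannot see is the reduction of several hundred trials to one mean absolute error. I am asking that single number to determine two parameters. More colour noise generally raises the error, and so does sampling fewer disks, so a precise observer with a small sample can score the same as a noisy observer with a large one. Each score therefore defines a ridge of almost equally good combinations. More trials narrow the ridge without locating the observer along it, and maximum likelihood cannot restore information that I discarded. An excellent fit is expected almost anywhere on it.

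Could the trade-off be too small to matter? It would be if noise hardly affected errors, or if I knew its value independently, but I have no such constraint. Restricting N to integers does not help, because noise can adjust continuously to compensate. This ambiguity is built into my fit.

My plot therefore will not reliably show ten points at 12. Most likely it will show a spurious spread, with positions set by starting values, bounds, simulation noise and each person's colour precision. If the optimiser leaves noise near a common starting value, less precise observers will appear to sample fewer disks. Points could also pile up at a bound, and any agreement with three to four would be accidental.

I should measure colour noise separately under matched viewing conditions, and fit the full trial-by-trial response probabilities given each display and cue, since missed disks and confusions between neighbouring hues leave different patterns. Before collecting data, I'll simulate ten observers with N fixed at 12 and varied noise, and check that the revised fit recovers 12.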